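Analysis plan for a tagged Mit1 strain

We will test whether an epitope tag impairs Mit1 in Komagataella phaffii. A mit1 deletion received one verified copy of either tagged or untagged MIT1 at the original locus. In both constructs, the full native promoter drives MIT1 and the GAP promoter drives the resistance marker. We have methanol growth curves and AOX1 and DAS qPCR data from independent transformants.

Activator supply falls short on methanol when a lone GAP-driven copy replaces the inducible gene. Here GAP controls only the marker, and MIT1 retains its own promoter, so no copy-number titration is needed.

We will make the ordinary single-copy comparison. Growth rates will come from the slope of ln(OD) against time during exponential growth. Transcripts will be normalized to ACT1 and calibrated to the glucose-grown untagged strain. We will report tagged-to-untagged ratios with confidence intervals, treating transformants as replicates, and attribute a consistent deficit to the tag.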